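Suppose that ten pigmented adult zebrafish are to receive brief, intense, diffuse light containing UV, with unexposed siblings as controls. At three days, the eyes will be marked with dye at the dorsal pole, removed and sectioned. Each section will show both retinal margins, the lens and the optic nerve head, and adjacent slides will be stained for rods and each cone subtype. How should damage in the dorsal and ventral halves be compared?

The usual fear is that an eye will rotate during embedding, but the dye preserves its orientation. What remains undecided is where one half ends and the other begins. Any regional comparison inherits its boundary, and an anatomical marker chosen for visibility may be well away from the geometric centre. Whatever lies between the two then receives the wrong label, consistently, in every specimen.

In zebrafish the inviting marker is the nerve head, which sits in the ventral half. This lighting damages rods and red/green cones in a narrow horizontal band, much of it dorsal to the nerve yet ventral to the centre. An analyst who splits at the nerve will therefore call a mainly ventral lesion dorsal, even after measuring both sides completely.

The halves must be defined by the midpoint of the retinal arc. Trace the arc from the ventral to the dorsal margin, call its length L, and divide it at L/2. For each subtype, record the ventral border a and dorsal border b as distances along the trace. Because rod loss is graded, set its borders where rhodopsin is reduced by at least 50% relative to matching positions in the siblings.

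Calculate ventral extent as max(0, min(b, L/2) − a) and dorsal extent as max(0, b − max(a, L/2)), and express both as percentages of L/2. Compare them within each fish, one subtype at a time, since UV and blue cone lesions lean dorsally under these conditions and would obscure the rod pattern if pooled.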